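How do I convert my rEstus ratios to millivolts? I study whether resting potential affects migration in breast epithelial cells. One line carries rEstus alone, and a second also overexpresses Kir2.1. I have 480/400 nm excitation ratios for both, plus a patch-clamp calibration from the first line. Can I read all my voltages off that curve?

Best answer: The second line needs its own calibration. Kir2.1 can shrink the response of ASAP-type sensors such as rEstus and move their midpoint positive, even without conducting ions. Ratios are distorted too, so a borrowed curve can turn altered sensor behavior into false millivolts.

Clamp cells from that line from −120 to +80 mV, record ratios, and overlay both curves to see how much your cell type is affected. Match Kir2.1 expression to your migrating cells, because distortion grows with it. If curves vary widely, try hyperpolarizing with Kir2.2 and recalibrate.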